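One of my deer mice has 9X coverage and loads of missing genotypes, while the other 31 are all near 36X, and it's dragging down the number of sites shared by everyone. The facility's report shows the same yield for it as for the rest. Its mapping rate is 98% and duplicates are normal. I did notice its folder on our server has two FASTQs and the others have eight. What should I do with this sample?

Keep the mouse, because three quarters of its reads probably never reached your pipeline. Eight FASTQs usually means paired reads from four lanes, so two files is one lane, and a quarter of 36X is exactly 9X. With a normal reported yield, an incomplete transfer is much the likeliest cause.

To confirm, run seqkit stats on the two files and compare the total with the facility's report, checking whether it counts reads or pairs. If you have about a quarter, download the other six and verify them with md5sum. If they aren't in the delivery, search your server for the sample ID, then ask the facility to resend them. Do that today, since many facilities delete data after a few months.

If the two files hold the full yield, the lanes were already concatenated and the loss came later. Compare read counts after trimming and in samtools flagstat, then rerun the step where they drop.

Once you have everything, map each lane with its own read group ID but the same sample and library names. Merge before marking duplicates, check that coverage is near 36X, then redo this mouse's calling and the joint genotyping and filtering for all 32.

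If the reads are truly lost, ask the facility to resequence the leftover library. Failing that, allow about 10% missingness per site, and leave this mouse out of heterozygosity comparisons and anything that needs complete data.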